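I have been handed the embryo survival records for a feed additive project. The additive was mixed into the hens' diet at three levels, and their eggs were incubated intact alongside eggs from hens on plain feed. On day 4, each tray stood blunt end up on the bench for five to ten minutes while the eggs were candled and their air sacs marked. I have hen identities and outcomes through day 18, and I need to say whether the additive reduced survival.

These counts arise from hens eating the additive and laying eggs that are then followed by candling. Would those minutes upright matter? They would worry me after an air sac injection of DMSO, when waiting reportedly kills early embryos, probably because they float beneath the solvent. But exposure here came through the hen, and nothing was put into the air sac. Brief upright candling is ordinary handling. I will compare survival among fertile eggs as usual, using logistic regression with diet as the predictor and a random effect for hen.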